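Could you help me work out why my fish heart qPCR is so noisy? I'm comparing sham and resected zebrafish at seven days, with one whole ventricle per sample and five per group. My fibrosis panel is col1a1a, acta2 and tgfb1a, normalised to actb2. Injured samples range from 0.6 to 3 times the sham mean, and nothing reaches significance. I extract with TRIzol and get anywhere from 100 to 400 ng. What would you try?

My best bet is that a small, variable wound signal is being diluted by the rest of the ventricle, with uneven RNA recovery adding noise. Your panel compounds this, since acta2 is a poor reporter of fibroblast activation in resected zebrafish and tgfb1a often changes only modestly.

- Start by running postnb and fn1a alongside col1a1a on your existing cDNA. Clear induction would point to the panel, while hearts low for all three probably had small injuries.
- Check whether actb2 shifts with injury or varies by more than about a cycle at equal input. Add eef1a1l1 and rpl13a, and normalise to the geometric mean of the stable genes. Technical replicates differing by over 0.3 to 0.5 cycles suggest pipetting error or too little template.
- Next time, resect a consistent 20%, rinse out blood and remove the atrium and bulbus completely. The bulbus is rich in smooth muscle, so even a fragment can swamp acta2.
- Collect just the apical third, including from shams, and pool three or four per sample, aiming for six pools per group.
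- Homogenise thoroughly, add glycogen or use a micro column, treat with DNase and reverse transcribe equal amounts.

Run statistics on ΔCt values. If fish are limited, postnb in situs and AFOG staining on sections let you judge the response against each wound's size.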